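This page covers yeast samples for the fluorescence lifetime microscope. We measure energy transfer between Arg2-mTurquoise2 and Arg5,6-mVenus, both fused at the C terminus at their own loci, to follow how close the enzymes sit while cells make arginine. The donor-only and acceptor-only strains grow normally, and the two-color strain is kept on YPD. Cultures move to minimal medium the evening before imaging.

1. Assume the two-color strain needs arginine. These individually harmless tags can jointly cause auxotrophy, which YPD conceals.
2. Do not clear pairs by known contacts. Arg5,6 cleavage should leave the Arg2-binding kinase untagged, yet this pair can fail.
3. Spot washed untagged, donor-only, acceptor-only and two-color cells in tenfold dilutions on YPD and on minimal medium with and without 1 mM arginine. Include every background, because genotype changes which pair fails.
4. If only two-color cells need arginine, move a fluorophore and retest, since supplementation leaves the pathway defective.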